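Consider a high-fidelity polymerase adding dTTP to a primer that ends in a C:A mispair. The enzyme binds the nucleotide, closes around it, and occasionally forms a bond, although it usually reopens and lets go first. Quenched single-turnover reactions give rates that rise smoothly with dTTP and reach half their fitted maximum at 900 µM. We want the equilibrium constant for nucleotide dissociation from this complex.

Writing Kd = 900 µM could make binding appear several times to over ten times weaker than it is. To see why, derive the rate from occupancy.

At nucleotide concentration [N], the empty, open-bound and closed states have equilibrium weights 1, [N]/Kground and ([N]/Kground)(kclose/kopen). The closed fraction is therefore hyperbolic, with midpoint

net Kd = Kground/(1 + kclose/kopen).

The incorporation rate is that fraction multiplied by the chemical rate constant. Thus K½ equals the net Kd provided that this multiplier is independent of [N]. Additional equilibrated conformations preserve the equality. However, if a second nucleotide binds the closed state with dissociation constant Ka and raises its reactivity from k0 to k1, the multiplier becomes

(k0 + k1[N]/Ka)/(1 + [N]/Ka).

Rates now rise beyond active-site saturation, yet can still resemble one hyperbola. Occupancy must therefore be measured in its own right.

1. Label the fingers domain, confirm activity and fidelity, and add excess dideoxy-terminated DNA.
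2. Titrate dTTP from low micromolar levels, correct for dilution and inner-filter absorption, and fit the net Kd. This is the essential comparison with K½.
3. Record stopped-flow binding from tens of micromolar to several millimolar at fixed free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen.
4. Measure release by trapping free dTTP with excess unlabelled enzyme on extendable DNA. Confirm that it matches kopen and that the calculated net Kd matches the titration.
5. Repeat the stopped-flow series to completion with the normal primer, alongside matched quench reactions, because the missing hydroxyl may cause part of any gap.
6. Fit all raw data by numerical integration, sharing constants between primers only where justified. Add activation only if needed, and inspect confidence contours.
7. Calculate the activated share of flux, which here is k1[N]/(k0Ka + k1[N]). It may matter mainly above physiological concentrations.

Report Kground, net Kd and K½ separately, naming the primer. The second site remains a fitted inference from one polymerase and one mismatch, so let these measurements decide whether your system needs it.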